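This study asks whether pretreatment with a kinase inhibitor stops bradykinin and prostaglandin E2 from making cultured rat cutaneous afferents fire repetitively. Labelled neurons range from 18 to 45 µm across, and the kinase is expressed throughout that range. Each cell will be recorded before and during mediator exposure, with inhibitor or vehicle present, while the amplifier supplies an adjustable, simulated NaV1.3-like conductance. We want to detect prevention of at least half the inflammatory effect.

**Population.** The primary analysis will include somata above 30 µm that spike transiently at baseline and can be converted to repetitive firing. Mediators should roughly halve their threshold. Small putative nociceptors start close to the level that both classes reach during inflammation, leaving only about a quarter as much signal. Any small cells will be reported separately.

**Endpoint.** With temperature and channel kinetics fixed, we will reset the membrane to −65 mV and locate rheobase within 50 pA using two-second steps. Conductance will be raised, with rheobase rechecked, until rheobasic stimulation evokes more than three spikes. That conductance divided by capacitance is g*. Cells firing repetitively with mediators alone will be retained as zeros.

**Model.** We will regress Δ = g*(before) − g*(during) on treatment and baseline g*. Log ratios are undefined at zero and will not be used.

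**Numbers.** Assuming Δ = 0.15 and SD = 0.09 nS/pF, 80% power at the 5% level requires 16 × (0.09/(0.5 × 0.15))², or about 24 completed cells per group. These assumptions rest on sparse evidence, so vehicle pilots and mediator-free drift recordings will precede the study.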